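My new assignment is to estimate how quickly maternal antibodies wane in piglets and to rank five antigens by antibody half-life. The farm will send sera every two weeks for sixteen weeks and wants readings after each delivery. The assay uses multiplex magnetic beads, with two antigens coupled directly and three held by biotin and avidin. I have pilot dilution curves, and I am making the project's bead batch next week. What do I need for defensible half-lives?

A quick fit of log signal against age could mistake changes in the beads for changes in the piglets. Refrigerated beads would age in step with the animals. Upward drift would lengthen an apparent half-life and downward drift would shorten it, possibly reversing my ranking. The avidin-captured antigens are most vulnerable, and no single plate factor can correct opposing shifts.

So I will freeze single-run aliquots of each region at −80°C, in the dark, immediately after blocking. The buffer will be PBS at pH 7.4 containing 0.1% BSA, 0.02% Tween-20 and 0.05% sodium azide. Every delivery gets a new set, never refrozen.

Sixteen weeks fits the six-month working limit, but support for that limit is thin. After 24 hours I will compare frozen and refrigerated beads using triplicate positive-serum dilutions, expecting matching curves and a coefficient of variation under about 10%. Failing antigens get small fresh couplings. I will also chart freshly thawed control serum for each antigen on every plate.

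With steady controls, I can fit the natural log of background-subtracted, linear-range signal against age and calculate half-life as −ln(2)/slope.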